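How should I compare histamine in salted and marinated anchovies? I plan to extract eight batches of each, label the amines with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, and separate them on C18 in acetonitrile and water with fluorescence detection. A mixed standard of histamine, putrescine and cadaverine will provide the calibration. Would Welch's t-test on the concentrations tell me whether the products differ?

Welch's test is reasonable for independent batches, but first get the concentrations right. Under your conditions, fully labelled histamine gives three widely separated peaks with the same doubly labelled mass, while putrescine and cadaverine give one each. You could easily dismiss two as impurities. The last also runs close to cadaverine, so with poor separation a difference in cadaverine could look like a difference in histamine.

1. Inject each amine alone, including histamine at two concentrations, alongside a reagent blank. Record the whole gradient with excitation at 350 nm and emission at 486 nm.

2. Mark the peaks that grow with histamine and are missing from the blank. Confirm [M+H]+ at m/z 640–641 to exclude impurities and partial labelling.

3. Separate the last from cadaverine, aiming for a resolution of at least 1.5. With 40–80% acetonitrile over 25 minutes, expect the three to span about eight minutes, ending about half a minute after cadaverine.

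4. Add the three areas in every standard and extract. This gives linear calibration, although it hasn't been shown to beat using one peak.

5. Check linearity and repeat injections, expecting about 4% relative standard deviation. Compare each peak's share of the total in standards and in spiked extracts of both products. If the peaks respond differently and their shares shift, the sum could bias your comparison.

6. Quantify by standard addition, because fish matrix changes the slope even with 1,7-diaminoheptane as an internal standard. Spike equal portions before labelling, plot summed area against added concentration, and divide the intercept by the slope. Correct for dilution and sample mass.

7. Measure recovery in each product with portions spiked before extraction. Standard addition can leave a shortfall, and how much it helps in anchovies is unknown.

Once shares and recoveries are comparable, run Welch's test on one concentration per batch, calculated from the summed areas.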